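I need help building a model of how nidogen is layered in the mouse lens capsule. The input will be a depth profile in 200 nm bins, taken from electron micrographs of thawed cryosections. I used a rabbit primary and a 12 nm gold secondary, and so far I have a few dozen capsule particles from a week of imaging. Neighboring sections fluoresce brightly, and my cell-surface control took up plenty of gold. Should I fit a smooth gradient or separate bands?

Those particles are too few to choose between the models, and I would improve the labeling first. The capsule is dense basement membrane, which a gold conjugate may enter poorly even where fluorescent antibodies work. Your surface control shows only that the gold binds where it has access.

1. Refix and quench fresh sections, then block overnight at 4°C in 2% IgG-free BSA/PBS. Avoid goat serum.
2. Incubate with the rabbit primary overnight at 4°C and wash.
3. Add unconjugated goat anti-rabbit IgG, initially for two to three hours at the concentration you use for fluorescence, and wash. This bridge is the important change, since it may reach buried primaries and present more sites to the gold.
4. Add 12 nm gold anti-goat at about 1:15 for two hours, wash, and fix in 2% glutaraldehyde.

The benefit is not established for every protein, so keep a two-layer section for comparison, and titrate against sections lacking primary or bridge. Your bins easily absorb the extra 10–15 nm. Fit both models once counts clearly exceed background, checking the profile against super-resolution fluorescence if possible.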